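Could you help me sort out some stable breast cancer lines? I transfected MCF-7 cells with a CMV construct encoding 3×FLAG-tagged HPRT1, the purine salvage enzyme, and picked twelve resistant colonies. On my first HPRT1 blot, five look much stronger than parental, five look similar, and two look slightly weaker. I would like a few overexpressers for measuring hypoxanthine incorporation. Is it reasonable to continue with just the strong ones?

Yes, continue with the five strong clones. Filtering on total protein is risky when the introduced protein represses its own gene or the partners that keep it stable, as the clock repressor CRY1 does. A working clone can then end up below parental. Your protein is a salvage enzyme with no such known feedback role, so a useful overexpresser should contain more of it.

First, check the loading on your existing membrane with a total protein stain. Provided uneven loading does not explain the differences, you can put the other seven aside.

Next, probe the five candidates for FLAG. You want a band of the predicted size, running slightly above native HPRT1. Reject any clone that mostly makes a truncated product.

Then prepare three independent lysates per candidate, alongside parental cells and an empty-vector line if you have one. Match the medium and confluence. Load equal amounts, probe for HPRT1, and dilute the strongest samples if their bands saturate.

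For each lane, sum the background-corrected tagged and native signals and divide by the loading stain. Divide that result by the parental figure from the same blot. Retain clones whose increase is reproducible and comfortably larger than the scatter among your controls.

After that, confirm that the tag has left the enzyme functional. Measure IMP formation from hypoxanthine and PRPP in lysates, using initial rates per milligram of protein. Activity should broadly rise with abundance. Leave incorporation in living cells out of the selection, because picking clones on your intended outcome would bias the experiment.

Finally, freeze early stocks of two or three independent clones, and repeat the blot after the number of passages your experiments will take, since CMV-driven expression can fade. Use all the retained clones in the incorporation work so that a peculiarity of one integration site does not determine your conclusion.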